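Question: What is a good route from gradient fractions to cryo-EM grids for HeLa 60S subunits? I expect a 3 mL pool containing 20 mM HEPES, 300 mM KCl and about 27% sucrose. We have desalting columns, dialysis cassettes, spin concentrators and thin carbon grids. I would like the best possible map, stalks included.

Best answer: Whichever device you choose decides how much of the old solution stays with the particles. Thorough exchange sounds safest, but it discards stabilisers along with nuisances, and one substance can be both.

For free 60S, sucrose seems to be such a substance. It lowers contrast, yet probably guards subunits at membranes or at the water's surface. Desalt it away and you risk aggregates. Leave only a trace and you may get a fine core with poor stalks.

Aim to keep 12% while concentrating and about 1.2% on the grid. Add 15 mL of 9% sucrose, 60 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT to your pool. Spin-concentrate to about 2 µM, with no further washing.

Just before freezing, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. Put 4 µL on glow-discharged carbon at 4 °C, wait 40 seconds, blot and plunge. The optimum isn't established, so make a few grids on either side of 1.2% too.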